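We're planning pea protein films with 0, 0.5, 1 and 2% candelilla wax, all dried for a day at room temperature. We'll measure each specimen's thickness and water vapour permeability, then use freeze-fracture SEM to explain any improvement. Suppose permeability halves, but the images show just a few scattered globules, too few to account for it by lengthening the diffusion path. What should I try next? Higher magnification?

Unequal thickness is what most people would query, but you will have measured it for every permeability calculation. The weaker link is using a picture of a broken surface as an inventory of its ingredients. Height and slope dominate such pictures, so a whole region of different material can go unrecognised, and enlarging it need not help.

Here you would be counting the wax that happens to be round. Wax lying across the vapour's route as a layer could go uncounted, leaving you to attribute the barrier to invisible droplets or a tighter protein network.

These films can carry wax at both faces even when fracture SEM shows only a compact interior with globules, probably because the zones look alike in relief. That rests on limited observations, so look directly in yours.

Recast the series with wax stained with Sudan III before emulsification, keeping the drying unchanged. Go down in magnification, to about 200×, and view cross-sections by differential interference contrast, using the 0% film to recognise edge effects. Give the bottom edge equal attention, since its band can be thicker than the top one. Then examine both surfaces by SEM at 1000–2500×, sampling several fields for crusts or coated particles. Describe the film as partly stratified if dyed bands accompany the globules, and cite the permeability only as support.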